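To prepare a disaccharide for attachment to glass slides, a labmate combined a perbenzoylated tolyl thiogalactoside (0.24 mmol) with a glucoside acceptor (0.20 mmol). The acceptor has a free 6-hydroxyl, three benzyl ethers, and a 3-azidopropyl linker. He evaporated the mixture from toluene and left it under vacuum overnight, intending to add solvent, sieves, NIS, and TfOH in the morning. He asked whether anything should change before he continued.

His plan is sound. Linkers deserve a look because a thioester, such as an S-acetyl group, can nearly abolish a coupling when promoter is added to both partners together, probably because the promoter attacks that sulfur too. Such acceptors are best added after the donor has consumed the promoter. This linker ends in an azide, however, and the protecting groups are benzyl ethers. The acceptor contains no sulfur and its groups ordinarily tolerate NIS/TfOH, so he can continue with the mixture he has.

1. Dissolve the dried sugars in 4 mL of dry dichloromethane under argon. Add about 400 mg of freshly activated 4 Å sieves and stir for 30 minutes.
2. Cool to −20 °C. Add NIS (0.26 mmol, about 59 mg), followed by TfOH (0.03 mmol) from a freshly made dilute stock.
3. Follow the reaction by TLC against both starting materials. A red-brown iodine color is normal. If conversion is slow, let the flask warm toward 0 °C.
4. When the acceptor has been consumed, neutralize with triethylamine, dilute with dichloromethane, and filter through Celite.
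5. Wash with aqueous sodium thiosulfate until the color is gone, then with sodium bicarbonate and brine. Dry over sodium sulfate and concentrate.
6. Purify on silica and weigh the product. Divide the millimoles isolated by 0.20 to obtain the fractional yield.
7. Confirm the mass and record NMR spectra. The neighboring benzoate should direct formation of the β linkage, giving a new anomeric proton with a coupling near 8 Hz. An infrared band near 2,100 cm⁻¹ will show that the azide remains.

For an accessible primary alcohol like this one, 70–80% is a reasonable expectation, to be replaced by his own isolated yield. Nothing in this acceptor calls for separating the partners or activating the donor in advance.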